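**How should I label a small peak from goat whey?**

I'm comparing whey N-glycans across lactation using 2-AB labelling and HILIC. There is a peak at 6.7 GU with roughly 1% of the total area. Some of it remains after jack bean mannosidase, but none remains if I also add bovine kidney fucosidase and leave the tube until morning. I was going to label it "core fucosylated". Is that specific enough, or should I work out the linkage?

**Best answer**

First establish that there is any fucose. Your peak also fits a hybrid glycan, Man5GlcNAc2 with one additional GlcNAc capping an arm.

Look at your fucosidase certificate. Kidney preparations may include as much as roughly 0.2% β-N-acetylglucosaminidase. Given all night, that could strip the cap from a scarce glycan and let mannosidase finish it off.

Set up four tubes: untreated, glucosaminidase only, mannosidase only and fucosidase only. If glucosaminidase moves the peak to about 6.2 GU, you have terminal GlcNAc. A similar move in the fucosidase tube is ambiguous, because losing either sugar costs about half a unit.

Then get a mass spectrum, since a glycan can carry both sugars. Look for a composition containing fucose (146.06 Da), as opposed to just extra GlcNAc (203.08 Da). Pursue linkage only if you find it.

The contaminant's role is inferred, and lots differ. You can check yours by looking for GlcNAc loss from a non-fucosylated, GlcNAc-terminated standard under identical conditions. For now, leave this peak out of your fucosylation totals.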